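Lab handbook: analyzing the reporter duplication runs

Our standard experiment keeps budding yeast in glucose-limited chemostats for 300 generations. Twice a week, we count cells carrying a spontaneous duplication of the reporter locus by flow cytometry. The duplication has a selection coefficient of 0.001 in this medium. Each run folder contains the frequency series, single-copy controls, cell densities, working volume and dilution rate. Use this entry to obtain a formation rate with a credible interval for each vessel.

Most people would start with a Wright–Fisher model matched to the vessel's effective population size, and that is the right choice for these runs.

The model causes trouble in chemostats when selection is strong, around s = 0.1. It then overstates formation rates some three- to fivefold while still fitting well and getting s right. Our duplication has s = 0.001, where Wright–Fisher performs comparably to an explicit chemostat model.

1. Convert elapsed time t to generations as tD/ln(2), where D is the dilution rate. The model advances in generations, so the clock determines the units of the answer.

2. Set the effective population size to match the culture, working from its steady-state density and volume. This governs drift and the supply of new variants.

3. Include the ancestor, the duplication and other beneficial mutants, because unrelated adaptation can displace reporter cells. In each generation, apply mutation, weight frequencies by fitness, normalize them and draw a multinomial sample.

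4. Add counting noise and the background seen in the single-copy controls. Duplications stay rare, so a few misclassified cells can matter.

5. Give the rate a broad log-uniform prior and constrain s around its known value. A shallow rise says little about selection by itself.

6. Train the posterior estimator on 10,000–100,000 simulations, and repeat with a new batch to make sure the answer is stable.

7. Fit vessels one at a time and overlay predicted trajectories on the observations, so that an unusual run stands out. Refit with other rates and effects for competing mutants, since these are assumptions.

8. Report the rate and interval as fitted, along with the model used. Dividing by a factor meant for strong selection would push the estimate too low.

Revisit this entry if a new locus or medium gives a substantially larger advantage. In that case, check the model against chemostat simulations with known rates first.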